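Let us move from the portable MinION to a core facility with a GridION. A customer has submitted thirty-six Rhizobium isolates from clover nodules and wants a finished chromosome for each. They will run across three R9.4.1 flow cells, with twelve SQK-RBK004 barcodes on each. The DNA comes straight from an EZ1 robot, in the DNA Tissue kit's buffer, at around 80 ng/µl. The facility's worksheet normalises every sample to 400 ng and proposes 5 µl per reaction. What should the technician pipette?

The answer is 2 µl of extract and 5.5 µl of nuclease-free water. The worksheet counts only DNA, but the transposase also meets the buffer, and EZ1 eluate reportedly inhibits the preparation once you exceed 2 µl. A larger sequencer cannot help, because this happens in the tube before anything is loaded.

Here is the rule to write down. For EZ1 extracts, divide 400 by the concentration in ng/µl, take that volume or 2 µl, whichever is smaller, and top up to 7.5 µl. Our technician ends up with 160 ng. Is that enough? It generally is, since chromosomes can close from about 125 ng.

Now suppose one tube holds just 15 ng/µl and would supply only 30 ng. For that tube, exchange the buffer with 1× AMPure beads, mix by flicking, elute in about 20 µl of water, then measure and calculate again.

Remember that the limit is poorly documented, and sodium azide is only the suspected cause. A facility can check by barcoding several eluate volumes alongside a bead-cleaned control.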